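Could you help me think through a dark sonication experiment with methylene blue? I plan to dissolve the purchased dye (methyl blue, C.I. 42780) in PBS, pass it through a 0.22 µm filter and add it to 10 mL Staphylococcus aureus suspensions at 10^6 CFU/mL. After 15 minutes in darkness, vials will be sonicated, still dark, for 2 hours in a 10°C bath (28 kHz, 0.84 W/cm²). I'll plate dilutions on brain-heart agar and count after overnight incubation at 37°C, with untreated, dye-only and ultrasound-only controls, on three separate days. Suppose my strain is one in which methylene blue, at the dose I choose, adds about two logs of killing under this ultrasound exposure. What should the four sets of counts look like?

Methylene blue is a cationic phenothiazinium dye that binds negatively charged bacterial surfaces, and its enhancement of ultrasound killing is generally attributed to reactive oxygen species generated during cavitation. Your dye, methyl blue (C.I. 42780), is a different compound: a large, anionic, sulfonated triarylmethane. It should associate poorly with S. aureus and lacks the same sensitizer chemistry, so your two-log assumption doesn't transfer.

As written, I'd expect untreated and dye-only vials to stay near 10^6 CFU/mL. Ultrasound alone will probably cause little or modest loss, since staphylococci are mechanically tough. Dye plus ultrasound will most likely resemble ultrasound alone. I can't exclude some activity from methyl blue, but it would tell you nothing about methylene blue.

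Check the bottle and obtain methylene blue, C.I. 52015 (CAS 61-73-4), which absorbs maximally near 664 nm, versus roughly 600 nm for methyl blue. With that dye at a dose harmless on its own, the combination should fall about 100-fold below ultrasound alone, to roughly 10^4 CFU/mL if sonication itself kills few cells.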